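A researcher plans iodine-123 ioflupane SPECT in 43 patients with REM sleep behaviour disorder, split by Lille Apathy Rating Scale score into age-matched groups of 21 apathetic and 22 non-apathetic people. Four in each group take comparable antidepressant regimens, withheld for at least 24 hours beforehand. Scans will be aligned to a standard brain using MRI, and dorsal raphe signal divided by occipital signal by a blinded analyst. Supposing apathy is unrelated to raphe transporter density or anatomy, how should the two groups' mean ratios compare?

Ioflupane signal around the raphe largely reflects serotonin transporter binding, so antidepressants deserve attention. A 24-hour pause will not clear many of them, and residual occupancy could lower the ratios of treated patients considerably. To separate the group means, however, exposure must differ between groups. Here it is 4 of 21 against 4 of 22, or about 19% against 18%, on comparable regimens. Even complete blockade in those patients would create a difference of only about 1% of specific binding. The drugs will lower both means and add scatter.

SPECT also blurs neighbouring midbrain signal into so small a nucleus. That could create a difference if the surrounding uptake varied with apathy, but nothing given suggests that it does. Age is matched, and both groups undergo the same alignment and occipital normalisation, so the blurring should affect them alike.

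The two mean ratios should be approximately equal, differing only by sampling variation, with no systematic reduction in the apathetic group.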